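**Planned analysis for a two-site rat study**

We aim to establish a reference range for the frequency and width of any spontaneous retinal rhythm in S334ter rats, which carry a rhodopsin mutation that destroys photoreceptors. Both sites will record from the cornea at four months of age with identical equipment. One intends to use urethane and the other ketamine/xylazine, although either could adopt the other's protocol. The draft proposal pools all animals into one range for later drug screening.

A corneal spectrum combines retinal activity, heartbeat, breathing and background noise, all from an animal under a particular drug. In adult rd1 mice, that drug changes the retinal peak: it sits near 7-8 Hz and is about 1 Hz wide under urethane, against roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine. Should these rats share that behaviour, pooling would produce an inflated range that describes neither site. The mouse values cannot tell us whether they do, so a pilot will come first.

1. One site will record a few age-matched mutants and a healthy control under each anaesthetic, using approved rat doses. Recordings will be made in darkness, with heartbeat and breathing logged.
2. We will average the spectra of five-second epochs for each animal and fit log power as a background plus Gaussian peaks.
3. Peaks that move with heartbeat or breathing will be excluded as artefacts. Those shared with controls will not count as specific to degeneration.
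4. We will compare the remaining centres and widths between anaesthetics. If they agree, both sites will adopt the more stable protocol. If they differ, we will keep the data separate and build the range under the protocol chosen for screening.

At review, a colleague asks, "What actually makes the mouse peaks differ, and would knowing that change our plan?"

The anaesthetic is responsible, and the broad peak persists when the mice are paralysed and ventilated. What remains undecided is whether urethane slows and sharpens the natural rhythm or ketamine/xylazine speeds and broadens it. Our plan holds either way, because a reference range has to match the conditions of the measurements judged against it. We will run the pilot, then use one anaesthetic protocol for both the range and the screening.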